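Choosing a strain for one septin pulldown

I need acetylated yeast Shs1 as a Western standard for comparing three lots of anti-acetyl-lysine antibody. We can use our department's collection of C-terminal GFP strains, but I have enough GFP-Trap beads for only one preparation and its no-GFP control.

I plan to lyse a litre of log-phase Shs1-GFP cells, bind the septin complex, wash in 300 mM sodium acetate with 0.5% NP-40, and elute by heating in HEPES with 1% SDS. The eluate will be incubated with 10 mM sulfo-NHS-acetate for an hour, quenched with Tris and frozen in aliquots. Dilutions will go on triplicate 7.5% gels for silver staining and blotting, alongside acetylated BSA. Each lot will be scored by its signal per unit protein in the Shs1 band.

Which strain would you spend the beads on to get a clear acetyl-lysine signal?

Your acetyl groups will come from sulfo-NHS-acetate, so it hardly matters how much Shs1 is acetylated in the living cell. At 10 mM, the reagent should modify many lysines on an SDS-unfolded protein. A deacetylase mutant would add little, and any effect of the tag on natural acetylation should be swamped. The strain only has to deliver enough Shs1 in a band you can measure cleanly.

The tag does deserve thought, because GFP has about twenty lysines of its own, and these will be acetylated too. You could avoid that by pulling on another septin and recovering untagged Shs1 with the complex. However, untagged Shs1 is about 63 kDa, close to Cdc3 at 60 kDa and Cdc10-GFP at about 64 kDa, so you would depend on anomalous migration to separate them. That route would be worth taking if your standard relied on acetyl groups added inside the cell, where a tag might interfere with the modifying enzyme. Yours are added chemically, after the protein has been purified and unfolded, so untagged Shs1 offers no real advantage. Nor do the lysines in GFP spoil the comparison. All three lots see the same fusion from the same preparation, and for a general anti-acetyl-lysine antibody those residues are simply more antigen.

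The remaining question is whether anything would stop the chemistry. HEPES and leftover acetate bring no competing primary amines, and Tris arrives only at the quench, so the reaction should go well. Shs1-GFP is captured directly and, at about 90 kDa, should run above its partners on a 7.5% gel. Your no-GFP control will show any background at that position.

I would spend the beads on Shs1-GFP and run the preparation as you describe.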